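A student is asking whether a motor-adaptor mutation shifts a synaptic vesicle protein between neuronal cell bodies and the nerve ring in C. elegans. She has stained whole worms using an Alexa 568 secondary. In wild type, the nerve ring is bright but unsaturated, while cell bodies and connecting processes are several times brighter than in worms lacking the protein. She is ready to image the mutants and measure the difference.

Start with how a pixel gets its value. A conjugated secondary contributes a roughly fixed amount of dye per bound primary, so intensity is approximately I = B + kC, where B is background, C is local protein concentration and k reflects staining and imaging.

Losing protein can lower intensity by at most the wild-type value of kC. If that value is buried in background noise, even complete loss is invisible. This can happen to sparse pools in transit, and it calls for a biotinylated secondary, avidin-biotin-peroxidase and fluorescent tyramide.

Here, however, wild-type cell bodies and processes already stand well above the null. Either a decrease or an increase would register. Amplification would sacrifice proportionality and sharpness without revealing any missing compartment.

She should therefore keep her stain. She should process genotypes together, image at identical unsaturated settings, and estimate B for each compartment from null worms. For each animal, she can then calculate (cell-body intensity − cell-body background) / (ring intensity − ring background), comparing this ratio and both corrected intensities between genotypes.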